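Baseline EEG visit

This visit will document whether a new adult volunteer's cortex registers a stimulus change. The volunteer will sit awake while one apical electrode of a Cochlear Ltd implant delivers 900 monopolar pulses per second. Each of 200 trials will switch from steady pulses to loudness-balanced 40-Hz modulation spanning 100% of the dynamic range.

1. Use the ordinary cortical change response. With this stimulation it usually misses depths of 25–75%, but at full depth it appears about as often as modulation-locked activity and answers this visit's question.
2. Record the mastoid opposite the implant against Cz, because same-side channels retain artifact.
3. Remove the 5% of trials with the highest peak-to-peak amplitudes to reduce noise.
4. Low-pass filter at 14 Hz to isolate the slow wave.
5. Test the post-switch waveform with Hotelling's T² at 0.05, and log a significant result as "change registered."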